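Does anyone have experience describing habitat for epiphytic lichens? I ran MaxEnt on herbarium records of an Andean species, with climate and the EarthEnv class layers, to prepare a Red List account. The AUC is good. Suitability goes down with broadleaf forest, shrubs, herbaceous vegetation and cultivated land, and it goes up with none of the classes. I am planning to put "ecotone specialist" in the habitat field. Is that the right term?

**Best answer**

You can't tell yet. EarthEnv scores combine cover with agreement among source maps, so a lichen growing where the maps disagree can seem to shun everything, even with a good AUC.

Find each pixel's largest score across all land classes, including unmodelled ones and excluding open water. Map it next to suitability, and compare your records with the background. If suitable sites sit unusually low, write that land cover there is uncertain. Ecotones, vegetation outside the legend and mapping errors all give that pattern, and separating them takes fieldwork or independent, sharper imagery.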